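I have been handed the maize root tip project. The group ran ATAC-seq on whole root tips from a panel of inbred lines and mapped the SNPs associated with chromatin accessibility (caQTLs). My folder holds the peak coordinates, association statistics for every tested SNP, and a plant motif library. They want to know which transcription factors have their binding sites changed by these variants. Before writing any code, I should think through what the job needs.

A root tip contains cap, epidermis, cortex and vascular cells, all ground up together here. A factor confined to one of them acts at a small share of the peaks. If I compare all caQTLs with controls from all peaks, its signal will be swamped by unrelated caQTLs and motif matches that do nothing. GC matching won't cure that. I need a separate comparison within each cell type's open regions.

First I'll look for single-cell ATAC data from maize root tips of the same age. Another genotype will do, since I only need coordinates. Root cells mature along a continuum, so I'll use topic modeling to group regions that open together. I'll threshold each topic's region probabilities, check that the retained regions are open in the expected cells, drop batch topics, and keep broadly open regions as their own sets.

For each set, my foreground is the bulk caQTLs inside it. My controls are the tested, non-associated SNPs inside that same set. This is the part I must get right. With controls from everywhere, epidermal motifs could look disrupted simply because epidermal regions contain many of them.

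Next I'll calculate delta, the motif score of the more accessible allele minus that of the less accessible one. I'll start by calling an absolute delta above 2 altered, then try nearby cutoffs because scoring scales differ. Each motif and set gets a Fisher's exact test of caQTL versus control against altered versus unaltered. I'll correct over all combinations, group redundant motifs, and look at counts before filtering, since a real hit may involve only a few dozen caQTLs. Summing delta over the set's caQTLs gives the direction, positive for opening and negative for closing.

I'll also run a pooled test for broadly acting factors. Evidence for the gain from splitting is thin, so I'll match that test's controls on GC content and allele frequency and compare the lists. For each hit, I'll check that all caQTLs altering the motif tend to lie in regions open where a candidate factor is expressed. Naming the protein will still take binding or mutant data.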